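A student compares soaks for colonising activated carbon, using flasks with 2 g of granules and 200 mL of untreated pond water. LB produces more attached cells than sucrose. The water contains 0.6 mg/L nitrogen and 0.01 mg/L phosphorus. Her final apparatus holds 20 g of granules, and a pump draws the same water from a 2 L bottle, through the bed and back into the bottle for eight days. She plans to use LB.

Question 1. When would flasks pick the wrong soak?

They can mislead when fresh water or supplements later supply enough nitrogen and phosphorus for adsorbed sucrose to outperform LB.

Question 2. Does her pump increase that supply?

No, it returns the same water. Supply is concentration × reservoir volume ÷ dry mass, giving 0.06 mg nitrogen and 0.001 mg phosphorus per gram, exactly as in her flasks.

Question 3. What should she do?

She should use LB as planned, because it supplies the missing nutrients, and confirm growth by counting cells against an unsoaked control.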